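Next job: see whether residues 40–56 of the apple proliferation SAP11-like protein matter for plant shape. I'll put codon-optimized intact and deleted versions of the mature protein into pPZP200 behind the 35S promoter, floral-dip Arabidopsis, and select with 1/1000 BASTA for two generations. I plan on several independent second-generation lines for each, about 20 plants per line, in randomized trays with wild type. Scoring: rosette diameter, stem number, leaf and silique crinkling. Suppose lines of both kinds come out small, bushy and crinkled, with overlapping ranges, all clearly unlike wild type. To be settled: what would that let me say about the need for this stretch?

Expression level is the first consideration. Independent 35S insertions can differ by roughly tenfold or more, whereas segregation within a selected single-locus line gives only about a twofold difference in gene dose. Such variation could make one construct appear weaker than the other. Here, however, both produce the full syndrome across several lines, and extra expression cannot readily make an inactive protein do that. Insertion effects are equally unlikely to reproduce the same syndrome repeatedly.

Saturation sets a more relevant limit. If, for illustration, 35S supplies ten times the protein needed for a maximal response, a deletion retaining one fifth of normal activity would still look fully active. Overlapping ranges therefore cannot establish equal potency, although they do show retained activity. Nor would they exclude a targeting role: a protein of roughly 10 kDa is well below the approximate 40 kDa limit for ready diffusion through nuclear pores.

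Selection could stunt plants, but resistant survivors are unlikely to acquire bushiness and crinkled siliques together from BASTA. The construct must carry a bar or pat cassette, since basic pPZP200 supplies no plant marker, but recovering resistant lines would settle that.

The supported conclusion is that residues 40–56 are not required for reduced rosette size, increased stem number, or leaf and silique crinkling when the mature protein is expressed from 35S in Arabidopsis. A quantitative contribution, or a role during natural infection of apple, would remain open. Claiming equal potency would require comparing lines at matched, nonsaturating protein levels.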